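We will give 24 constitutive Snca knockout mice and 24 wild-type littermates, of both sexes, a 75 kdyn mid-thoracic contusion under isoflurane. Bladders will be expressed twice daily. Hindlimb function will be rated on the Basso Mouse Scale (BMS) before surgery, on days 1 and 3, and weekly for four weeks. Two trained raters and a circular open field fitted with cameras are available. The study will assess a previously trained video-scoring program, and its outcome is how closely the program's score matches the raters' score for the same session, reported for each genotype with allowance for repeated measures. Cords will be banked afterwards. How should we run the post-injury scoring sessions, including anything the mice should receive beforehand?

A 75 kdyn contusion should leave most mice with little more than ankle movement on days 1 and 3, with some stepping returning over the following weeks. Surgical pain peaks in the first two or three days, so analgesia overlaps two of the six post-injury sessions, when scores are near the floor.

Buprenorphine can increase activity and stiffen the tail for hours, and mice lacking alpha-synuclein might respond differently. That could matter in a comparison of recovery. Here, however, the program and raters judge the same four minutes, so a drug-induced change in movement reaches both. Altered posture could confuse tracking, but treated mice are what the program will meet in ordinary use. Withholding or delaying pain relief would therefore buy nothing useful.

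Forty-eight mice at four minutes each, plus two for changeover, take nearly five hours. A short-acting injection would fade over that span, whereas an extended-release formulation lasts two to three days. Neurological recovery is far too slow for running order to matter, and isoflurane will have cleared long before day 1. Banking the cords gives no reason to alter care.

A full bladder can disturb gait, and urine on the floor can obscure paws. Refilling takes hours, so expression shortly before testing handles both. The more direct threat to agreement is raters blocking the cameras or learning the program's output, since these affect the comparison itself.

I would give both genotypes the same veterinary-approved extended-release buprenorphine at surgery, covering 72 hours, with rescue doses as needed and nothing extra for scoring. Bladders would be expressed about twenty minutes before a standard four-minute session, filmed while both raters score live at a consistent time of day. My two precautions are to blind the raters to genotype and program output, and to confirm beforehand that their positions leave the camera views clear. I am confident that routine analgesia leaves this comparison valid.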